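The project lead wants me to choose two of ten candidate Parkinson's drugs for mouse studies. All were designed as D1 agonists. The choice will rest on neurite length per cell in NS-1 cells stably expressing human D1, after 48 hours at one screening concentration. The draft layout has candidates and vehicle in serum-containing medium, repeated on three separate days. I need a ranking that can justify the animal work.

My ranking depends on what I count as zero, and the draft's vehicle wells will not serve. These cells produce dopamine, which turns on their D1 and drives neurite growth. I would be ranking increments on top of an existing response, and could discard a useful compound because it adds little to that.

Blocking D1 with SCH-23390 would suppress the background but also oppose the candidates. Reserpine depletes the dopamine and leaves the receptor open, so I need it at 10 µM in every candidate well and in the matching vehicle wells.

Each plate also gets 10 µM SKF81297 with reserpine, since that restores outgrowth within my 48 hours. Untreated parental and untreated D1 wells will show how much background there was to remove.

My score will be 100 × (candidate − vehicle) / (SKF81297 − vehicle), with all three lengths measured in reserpine. That ranks responses at our chosen concentration, and I should not call it potency. I will revise the layout today and nominate the two compounds with the highest reproducible scores.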